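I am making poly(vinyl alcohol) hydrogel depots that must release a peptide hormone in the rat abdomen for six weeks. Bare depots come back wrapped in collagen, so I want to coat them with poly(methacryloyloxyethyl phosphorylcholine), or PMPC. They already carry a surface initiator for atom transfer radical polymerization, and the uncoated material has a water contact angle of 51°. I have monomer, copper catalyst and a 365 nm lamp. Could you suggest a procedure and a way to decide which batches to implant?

A batch approved because water spreads flat on it could scar worse than your bare depots. Unrestricted chains can form a layer micrometres thick, and the resulting roughness probably outweighs the benefit of hydration. You want a smooth brush about ten repeat units long.

1. Put free, sacrificial initiator in the bath. This matters most, because chain length is approximately conversion × [monomer]/[free initiator].
2. Immerse the depots in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂ with tris(2-pyridylmethyl)amine at 1:4. The nominal catalyst loading of 50 mM is unusually high, so pilot lower amounts.
3. Sparge with argon for at least 30 minutes and irradiate at 365 nm for 20 hours. Wash thoroughly and measure residual copper.
4. Obtain conversion from the loss of vinyl NMR signal against an internal standard, and calculate chain length. Confirm grafting by detecting surface phosphorus.
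5. Expect a contact angle close to your original 51° and no distinct layer in electron microscope cross-sections. Treat complete wetting as a sign of overgrowth.
6. Scan coated and bare depots by optical profilometry with identical settings. Aim for about 1.5 µm RMS, and accept only batches that are no rougher than bare gel. If roughness has risen severalfold, start again with more free initiator.
7. Implant alongside bare controls, and compare capsule frequency, capsule thickness and collagen per area. Neither wetting nor protein adsorption reliably predicts these outcomes.

Choose the underlying gel for toughness and tissue match, since smooth PMPC can work across a wide range of stiffness. Support for this approach is limited to one mouse strain, site and duration, and roughness has not been isolated as the cause. Your bare controls will show whether the benefit carries over to rats.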